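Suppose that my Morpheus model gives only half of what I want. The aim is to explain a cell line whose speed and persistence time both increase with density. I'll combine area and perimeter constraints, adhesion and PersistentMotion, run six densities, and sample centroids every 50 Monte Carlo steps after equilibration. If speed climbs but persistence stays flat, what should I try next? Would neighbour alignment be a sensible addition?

Lattice jitter is the usual suspect for poor persistence estimates, but your 50-step interval should suppress it. I'd look instead at the half that seems to work, since it rests on tracking the centres of objects that nothing obliges to stay whole. Under a push, such objects can leak around barriers piecemeal, and their average position still traces a believable path.

PersistentMotion supplies that push, and surrounding cells are the barriers. Your dense runs could be too fast for a nonbiological reason, and adding alignment would build on a false success.

With PersistentMotion, speed can increase with density, probably through fragmented cells passing through each other, and the increase can become a decrease when connectivity is enforced. Flat persistence is just the sign that should prompt this check.

So colour cells individually, count the pieces per cell, and repeat all six densities with ConnectivityConstraint as the only change. Make sure that isolated cells still migrate properly. If the speed-up leaves with the fragmentation, discard it and let microscopy guide your additions. Pseudopods that pull and adhere at their tips can raise both speed and persistence, though the support is qualitative and narrow. Keep the constraint on for whatever you try.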